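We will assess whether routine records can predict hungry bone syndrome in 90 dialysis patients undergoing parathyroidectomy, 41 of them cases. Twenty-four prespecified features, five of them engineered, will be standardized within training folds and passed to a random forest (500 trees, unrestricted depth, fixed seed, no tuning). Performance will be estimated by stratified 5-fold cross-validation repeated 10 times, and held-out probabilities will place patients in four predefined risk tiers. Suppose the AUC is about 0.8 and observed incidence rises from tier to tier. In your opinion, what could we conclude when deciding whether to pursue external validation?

You could conclude that routine records carry useful predictive information in this cohort, and that external validation is worth pursuing.

The design supports that reading. The features and tiers were specified in advance, standardization stays within the training folds, and each prediction comes from a model that has not seen that patient. With no tuning, there has been no opportunity to select settings that flatter these data.

One could ask whether the result depends on using exactly 500 trees. Adding trees only refines an average, so performance levels off and there is no special size at which the forest fits unusually well. At 500 trees, the random error in a patient's predicted probability is at most roughly 0.02. That could swap close neighbors in the ranking or move a borderline patient across a tier boundary, but it would barely move the AUC, particularly when averaged over ten repeats. There is no reason to revisit the tree count before deciding.

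The precision of the estimate is set by having 41 cases and 49 non-cases. A rough 95% interval around an AUC of 0.8 is 0.7 to 0.9, which is clearly better than chance and spans fair to very good discrimination. The repeats reuse the same patients, so their spread should not be reported as that interval. Rising incidence across the tiers shows that the model orders risk sensibly, although it draws on the same predictions as the AUC, and with about 22 patients per tier on average, each rate is approximate.

The next step is to fit the model to all 90 patients, freeze the features, outcome definition and tier thresholds, and assess discrimination and calibration in an independent cohort, ideally with at least 100 cases and 100 non-cases. An AUC near 0.8 with ordered tiers is a sound basis for that investment.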